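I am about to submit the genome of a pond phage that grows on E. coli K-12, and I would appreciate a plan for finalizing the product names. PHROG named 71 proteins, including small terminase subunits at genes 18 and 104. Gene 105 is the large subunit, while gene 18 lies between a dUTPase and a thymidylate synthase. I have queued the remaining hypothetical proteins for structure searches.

Add the named proteins to your structure searches, starting with gene 18. Gene 104 already fills the small terminase role, and gene 18's neighbors suggest nucleotide metabolism. Even a superb family match inherits any error in the family's name.

See whether it belongs to phrog_800, whose September 2021 terminase label probably conceals a deoxynucleoside kinase. If pdb70 gives convincing matches to a nucleotide metabolism enzyme across most of its length, submit that function as putative, noting the previous label, release and evidence. If the search is inconclusive, report its function as uncertain.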